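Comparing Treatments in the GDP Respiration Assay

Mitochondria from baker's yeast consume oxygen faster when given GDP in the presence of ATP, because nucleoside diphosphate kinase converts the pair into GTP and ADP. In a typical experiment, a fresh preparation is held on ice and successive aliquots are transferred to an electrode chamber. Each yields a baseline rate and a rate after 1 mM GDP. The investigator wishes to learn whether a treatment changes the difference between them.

The first GDP trace must be kept out of the treatment comparison. It can show about 2.3-fold stimulation, while aliquots run as little as 15–30 minutes later show about 1.25-fold. This lower level can last more than five hours and does not by itself signal a failed preparation.

Because the initial increment is about five times the later ones, including it among three controls makes an inert treatment appear nearly 60% inhibitory. Counterbalancing is no remedy, since each preparation has only one first trace. Proceed as follows.

1. Use 5 mM succinate, 2 mM ATP, 2 mM magnesium and 10 mM phosphate, with no phosphorylation inhibitors. Add ATP ahead of succinate to steady the baseline.
2. Record an untreated GDP trace, having decided in advance to report it separately. Note the time since isolation for this and every later run.
3. Beginning 15–30 minutes later, repeat vehicle traces until two consecutive responses agree within the assay's repeatability. The response is the rate after GDP minus the same trace's baseline.
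4. Interleave vehicle and treatment in balanced order, and average only these traces. Set replication from the plateau's scatter, expecting an increment of only about 50 nmol O/min/mg.
5. End the comparison with vehicle to verify that the plateau held.

If the response seems weak, add 1 mM ADP after GDP. On the plateau, respiration should reach about twice baseline. Oligomycin or carboxyatractyloside should abolish GDP stimulation, but use them last, because carryover can imitate the drop.

These figures rest on one laboratory's work with one wild-type strain, so check them under other conditions. The cause is unknown, and waiting alone may not produce the plateau. To investigate the large response itself, use one first trace per preparation at a matched time after isolation.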